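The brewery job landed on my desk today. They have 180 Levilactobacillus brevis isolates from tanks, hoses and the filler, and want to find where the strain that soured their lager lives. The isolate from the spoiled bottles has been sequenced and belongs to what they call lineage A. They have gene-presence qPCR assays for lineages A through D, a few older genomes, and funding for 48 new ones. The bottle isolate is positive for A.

My first thought is to run A and shelve the negatives. What would a negative prove, though? Only that one gene failed to amplify. A single deletion could remove it from part of the clone while leaving the rest of the genome nearly identical. If that part lives in the filler, I would clear the very source I am looking for. The bottle isolate's result cannot rule that out. I need positive evidence of another lineage before I exclude anything.

First I'll rank the lineages in the brewery's records and search the older A genomes for missing markers.

Next I'll calibrate all four assays on known positives and negatives at similar DNA concentrations, putting each Ct cutoff just above the early group of true positives. Intermediate signals get no assignment, since a weak cross-reaction in B could cost me a match.

Then I'll run A and keep its positives. The negatives go through B, C and D in order of local frequency, leaving the queue only on a clear positive.

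I'll confirm the species of the leftovers and book their sequencing first. A few slots will go to excluded isolates to verify those calls, and the rest to A positives across equipment and dates. If 48 won't stretch, I'll sample both candidate groups and list the others as unresolved. Matches will rest on genome-wide distance to the bottle isolate, whatever the qPCR said.

Finally, I'll estimate the share of A that the assay missed as Uf/(P + Uf), with P the A positives, U the unassigned isolates, and f the fraction of sequenced unassigned isolates that are A. I'll search their reads to separate deletion from PCR failure, since assemblies can drop such regions.

I know this problem from one Listeria clone, so the loss here could be nil. That estimate will tell me.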